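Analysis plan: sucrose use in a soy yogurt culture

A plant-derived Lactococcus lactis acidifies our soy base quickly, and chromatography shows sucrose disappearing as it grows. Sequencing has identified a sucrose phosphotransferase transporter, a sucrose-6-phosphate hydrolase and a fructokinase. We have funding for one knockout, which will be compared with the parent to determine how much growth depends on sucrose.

Delete the hydrolase gene in frame, provided the genome offers no likely replacement. Phosphotransferase systems can share substrates, so a transporter knockout might keep consuming sucrose and understate its importance. This is untested in our strain. Confirm the block over three days, using washed cells in defined sucrose medium with parent and sugar-free controls.

Next, check whether sucrose harms the mutant. Divide its area under the broth growth curve with sucrose by the area without. If the ratio falls below one beyond replicate noise, titrate the sucrose, and report any remaining inhibition as part of the gap between strains.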